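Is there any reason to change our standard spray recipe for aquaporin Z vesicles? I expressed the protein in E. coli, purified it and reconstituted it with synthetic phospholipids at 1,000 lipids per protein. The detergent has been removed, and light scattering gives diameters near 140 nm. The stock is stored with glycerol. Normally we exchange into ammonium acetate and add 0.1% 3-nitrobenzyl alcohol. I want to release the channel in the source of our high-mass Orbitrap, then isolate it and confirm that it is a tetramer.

You reconstituted at 1,000 lipids per protein, which makes these the lipid-rich proteoliposomes your recipe is meant for. Go ahead with it.

The recipe deserves rethinking when vesicles are made directly from cell membranes. Those have only about 30–50 lipids per protein and tend to aggregate, so 5% plain glycerol is useful as a mild supercharger that also steadies the spray. Your protein came from cells, but its original membrane was left behind during purification. It now sits in an uncrowded bilayer with a great deal of lipid to shed, and a strong agent is appropriate.

1. Exchange the vesicles into your normal ammonium acetate buffer, removing the storage glycerol and nonvolatile salts. Check by light scattering that their size has not changed.
2. Add 3-nitrobenzyl alcohol to 0.1% and mix gently.
3. Load a nanospray emitter and establish a steady spray at your customary voltage. Use the same aperture and position each time, since supercharging depends on the size of the initial droplets.
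4. Begin with your established liposome source settings and only about 5 V in the collision cell. Increase desolvation gradually until a protein charge series resolves above the lipid background. Release must happen in the source so that the quadrupole can select the freed complex.
5. Deconvolve the series and compare its mass with four times the monomer mass, allowing for tags and bound lipids.
6. Isolate one charge state and apply enough collisional activation to eject a subunit. The masses and charges of the monomer and remaining trimer should add up to those of the precursor.
7. If you also need to confirm identity, acquire a separate spectrum with combined electron-capture and collisional fragmentation.

If the survey shows mostly monomers, lower the source activation before concluding that the channel failed to assemble.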